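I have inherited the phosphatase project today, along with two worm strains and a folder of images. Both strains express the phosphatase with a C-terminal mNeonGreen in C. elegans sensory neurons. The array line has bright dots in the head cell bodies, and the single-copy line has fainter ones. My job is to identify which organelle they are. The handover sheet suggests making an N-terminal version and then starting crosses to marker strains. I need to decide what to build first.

Dots like these arise whenever fluorescent molecules gather, and either half of a fusion can do the gathering. The phosphatase might bind an organelle. However, mNeonGreen, though monomeric in a tube, also collects into largely immobile foci by itself in worm neuronal cell bodies. It does so strongly from arrays and weakly from one copy, so my two strains fit either explanation. An N-terminal version would carry the same ambiguity.

I will therefore build free mNeonGreen first, under the same promoter. I will match expression, neurons and age, keep the images unsaturated, and compare dot size and frequency.

Alongside it I need a single-copy phosphatase fusion to monomeric EYFP, since that tag stays diffuse even in excess. I must check for A206K and match expression to the existing single-copy line. Our mCherry vector will not help, because mCherry aggregates too.

Little is known about how this affects fusions, so I should not dismiss the dots yet. If they survive the swap at near-native levels and the free tag lacks them, I will seek agreement with a marker. For now I will label them possible tag aggregates.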